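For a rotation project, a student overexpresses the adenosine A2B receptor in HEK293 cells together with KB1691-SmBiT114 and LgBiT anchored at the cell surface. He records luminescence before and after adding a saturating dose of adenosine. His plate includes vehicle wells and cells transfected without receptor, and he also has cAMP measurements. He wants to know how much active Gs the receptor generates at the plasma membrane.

**Does the total response measure Gs?**

It overstates Gs, because A2B also activates Gq/11 and KB1691 responds to both. Neither his controls nor cAMP can reveal this.

**What should he change?**

He should preincubate half the cells with the Gq/11 blocker YM-254890 (1 µM, 30 minutes, 37°C) and leave it in while recording. The others receive 0.1% DMSO. Both groups need adenosine and vehicle wells.

**Which value should he report?**

Gs is mean(L/L₀, adenosine) − mean(L/L₀, vehicle) in the blocked cells, where L/L₀ is luminescence divided by the well's mean baseline.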